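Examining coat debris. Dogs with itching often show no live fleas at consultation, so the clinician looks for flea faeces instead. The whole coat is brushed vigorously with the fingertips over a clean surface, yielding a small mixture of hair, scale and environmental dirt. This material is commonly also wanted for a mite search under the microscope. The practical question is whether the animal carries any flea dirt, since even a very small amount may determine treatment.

A quick negative from an oil mount can clear a dog that does carry flea dirt. One or two fragments are inconspicuous among other debris, whereas on damp paper their blood dissolves into readily seen halos. Paper therefore tends to detect more light contamination, although either method usually reveals larger amounts.

Remove hair and bloody crusts, then divide the debris in two while dry, even if it looks clean. Spread one portion on white blotting paper, add three drops of water and allow ten minutes for drying. Tap away the debris and inspect for reddish halos. Mount the second portion in liquid paraffin and search the entire coverslip at ×40 total magnification for mites and dark red, round or comma-shaped particles.

Either finding of flea dirt is sufficient, however slight. If only one test is possible in a dog, use paper. Blood from damaged skin also stains, so examine the animal when paper alone is positive. The supporting evidence is limited and does not establish true sensitivity, but recording both results will show their relative yield in your own practice.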